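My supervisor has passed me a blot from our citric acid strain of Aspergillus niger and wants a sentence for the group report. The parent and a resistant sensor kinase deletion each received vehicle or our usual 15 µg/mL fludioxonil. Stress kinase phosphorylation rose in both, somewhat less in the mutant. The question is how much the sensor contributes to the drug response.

Ordinarily I would compare the two increases and call the sensor a minor contributor, but that ignores how excess drug can bypass a sensor that is essential at lower doses. I need to divide our dose by the parent's IC90, the concentration that suppresses growth by 90%. Then I will blot both strains after vehicle and roughly 1, 10 and 100 times the IC90, since the onset of bypass varies with conditions. My sentence will rest on the lowest doses that clearly activate the parent and will name the range where any dependence holds.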